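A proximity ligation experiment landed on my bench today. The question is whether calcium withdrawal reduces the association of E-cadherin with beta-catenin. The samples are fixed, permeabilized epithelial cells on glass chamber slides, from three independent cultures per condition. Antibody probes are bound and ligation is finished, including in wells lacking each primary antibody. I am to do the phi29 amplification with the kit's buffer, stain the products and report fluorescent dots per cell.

Does the kit mix need changing? Rolling circle products do become faint and fragmented in appearance when they grow from primers bound directly to streptavidin glass, and there I would add 15% PEG 4000. These circles, however, sit on antibodies within fixed cells, and the glass merely supports the cells. PEG has no known advantage here. The evidence for that is only preliminary, and a spare well would let me check, but I have no reason to alter this run.

I will wash off the ligation mix and amplify every well in the supplied buffer at 37 °C for the recommended time, in a humid box. After detection and washing, I will counterstain the nuclei and collect z-stacks with identical settings. The wells missing a primary antibody will show me the background, and one threshold will serve for all images. I will count dots per cell, watching for merging at crowded junctions, and compare conditions using culture means. I will report relative proximity signal, since many protein pairs never produce a circle.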